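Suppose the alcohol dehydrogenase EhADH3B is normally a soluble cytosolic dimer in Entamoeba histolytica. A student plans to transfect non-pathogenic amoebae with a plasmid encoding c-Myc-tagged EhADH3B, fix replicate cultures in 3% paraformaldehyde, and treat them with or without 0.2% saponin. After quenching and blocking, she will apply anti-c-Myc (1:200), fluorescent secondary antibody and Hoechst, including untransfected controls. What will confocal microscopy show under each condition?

Paraformaldehyde crosslinks soluble proteins in place while leaving the plasma membrane largely impermeable to antibodies. Saponin opens that cholesterol-containing membrane, letting both antibodies reach the cytosol. Hoechst is small and enters either way.

Could tagging or plasmid expression move the enzyme elsewhere? That would require adding a targeting signal, masking one, or causing substantial misfolding. The c-Myc epitope is only ten residues long and carries no secretion signal or membrane anchor, and a soluble cytosolic dimer has no sorting route to disrupt or saturate. Extra copies should simply make the cytosol brighter.

**With saponin, transfected amoebae should show diffuse cytoplasmic fluorescence**, with vacuoles appearing as dark holes and no distinct surface rim. Brightness will vary between cells with expression level. **Without saponin, they should show essentially no c-Myc staining**, apart from an occasional damaged cell. Untransfected controls should show only background under both conditions, and Hoechst will label the nuclei in every sample.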